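Anyone pooling phage genomes would assume that a DNA-binding dye measures all DNA alike. However, phage T4 DNA reads low, probably because sugars on its bases interfere with the dye, and so too much goes into the pool. A detector proven on the ordinary form of something can understate an unusual form.

Exercise

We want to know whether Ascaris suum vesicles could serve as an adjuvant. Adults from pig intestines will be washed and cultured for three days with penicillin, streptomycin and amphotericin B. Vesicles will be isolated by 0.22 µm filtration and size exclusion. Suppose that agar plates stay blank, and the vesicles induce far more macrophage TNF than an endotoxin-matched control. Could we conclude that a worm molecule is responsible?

Solution

The inference excludes all bacteria using tests suited to familiar ones, so an atypical kind would go uncounted. Plating and endotoxin measurement correspond to the dye, and mycoplasma to the unusual DNA. It seldom shows on routine agar, lacks lipopolysaccharide and stimulates macrophages through TLR2. The apparent worm adjuvant could therefore be bacterial.

A low DNA reading can be roughly corrected, but this bias has no known size and must be prevented. Mycoplasma can survive washing and all three drugs, then co-purify with vesicles. Report its status as unknown and test retained medium by PCR. Repeat with ciprofloxacin added at 10 µg/mL during washing and 5 µg/mL throughout culture, using only daily harvests that pass both plating and a dedicated mycoplasma assay.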